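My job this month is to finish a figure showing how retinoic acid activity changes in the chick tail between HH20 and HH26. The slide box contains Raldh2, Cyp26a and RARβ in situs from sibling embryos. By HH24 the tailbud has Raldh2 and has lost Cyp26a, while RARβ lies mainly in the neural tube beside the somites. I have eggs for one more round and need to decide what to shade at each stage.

A target gene can report retinoic acid well in one tissue and poorly in its neighbour. RARβ does this, staining trunk neural tube while remaining weak in the actively signalling late tailbud. My slides already hint at the gap, since the tip has a source and has lost its sink.

I will spend the eggs on Crabp2, which carries DR1/DR2 response elements where RARβ has DR5. After ruling out a Crabp1 template, I will stain HH20, HH24 and HH26 embryos and section them sagittally and transversely. I expect mesoderm progenitors first, then the neural hinge, and finally a few distal notochord cells.

I must reserve some HH20 tailbuds, because only a local test can justify my shading. They will spend 24 hours in vehicle, 5 µM RAR and RXR antagonists, or 1-10 µM disulfiram, followed by a shared colour reaction. If both inhibitor treatments weaken Crabp2 in most pieces, I will shade its domains. One flat colour will do, since these stains cannot give concentrations.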